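Can a culture grow while its optical density stands still? In dark wood hydrolysate it can, because bacteria may lighten the liquid as they cloud it, and a sterile blank misses the fading. One reading holds two changing contributions, so each culture's liquid must be measured separately.

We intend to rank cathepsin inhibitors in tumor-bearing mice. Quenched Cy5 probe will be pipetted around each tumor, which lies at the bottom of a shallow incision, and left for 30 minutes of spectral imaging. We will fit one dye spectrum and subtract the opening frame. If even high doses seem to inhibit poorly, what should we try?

Here too a shifting background shares the readout, and its changes will be ascribed to biology. Faintly glowing intact probe replaces the colored medium, but the error is probably reversed: probe running into the hollow adds light, making a good inhibitor look weak.

A mouse offers no supernatant to read, so try separating the signals by spectrum. Intact probe can emit differently from activated probe and should be fitted independently. Measure it on skin just after application, and measure activated probe on an uninhibited tumor at peak signal, subtracting autofluorescence from each. Provided that their shapes differ reproducibly, refit all frames with both, plus tissue and stage, and rank the inhibitors on the activated component alone.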